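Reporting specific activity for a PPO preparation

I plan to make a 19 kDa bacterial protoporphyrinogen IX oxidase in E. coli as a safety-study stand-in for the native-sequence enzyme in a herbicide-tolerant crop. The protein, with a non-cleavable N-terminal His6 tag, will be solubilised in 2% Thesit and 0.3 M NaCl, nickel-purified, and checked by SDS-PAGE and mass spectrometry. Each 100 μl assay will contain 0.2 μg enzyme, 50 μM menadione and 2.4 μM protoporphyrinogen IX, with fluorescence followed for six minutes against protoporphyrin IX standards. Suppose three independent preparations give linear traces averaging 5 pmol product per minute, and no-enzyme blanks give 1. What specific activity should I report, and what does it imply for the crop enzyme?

The net rate is 5 − 1 = 4 pmol per minute. Menadione and air can oxidise the substrate without enzyme, but the blank accounts for that. Six minutes consumes 30 of the 240 pmol supplied, and the linear traces argue against significant depletion or inactivation.

The His6 tag could affect folding or membrane association. Short terminal tags are usually tolerated, however, and activity at five times background argues against gross misfolding. A modest effect would matter only if identical kinetics were claimed for the untagged enzyme.

Thesit also disperses protoporphyrin aggregates and can raise their fluorescence, so standards and blanks should share the reaction's final buffer. Salt and imidazole should be too dilute to matter, since 0.2 μg is typically a microlitre or less of stock.

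The value to report is 4 pmol per minute divided by 0.0002 mg, or 20 nmol per minute per mg, for the His6-tagged enzyme at 2.4 μM protoporphyrinogen IX and 50 μM menadione, with pH, temperature and spread stated. It is not necessarily Vmax. It shows that the preparation is functional and, with the identity checks, supports its use as a stand-in, although it does not measure the enzyme's activity in the crop.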